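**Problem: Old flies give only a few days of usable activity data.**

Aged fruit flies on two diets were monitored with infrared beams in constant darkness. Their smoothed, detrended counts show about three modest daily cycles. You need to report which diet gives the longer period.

**Cause:** When a weak rhythm changes shape, its landmarks move by different amounts. The same counts can therefore yield significant diet effects of opposite sign.

**Fix:** Obtain each fly's period from a damped cosine, then from average intervals between activity maxima, minima, ascending mean-crossings, and descending mean-crossings. Keep the window identical. Compare diets once per estimator, multiplying each p-value by five.

**Interpretation:** Matching signs support a direction, a lone effect is tentative, and significant contradictions leave the answer open. This precaution rests on limited cell-culture evidence, so verify with longer monitoring.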